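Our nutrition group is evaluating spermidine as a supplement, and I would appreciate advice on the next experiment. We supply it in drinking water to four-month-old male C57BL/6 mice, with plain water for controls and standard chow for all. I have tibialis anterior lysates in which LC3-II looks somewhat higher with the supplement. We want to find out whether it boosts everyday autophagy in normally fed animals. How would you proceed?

First prove that colchicine makes LC3-II accumulate in your fed, unsupplemented mice. Administer 0.4 mg/kg or vehicle intraperitoneally at hours 0 and 24, then harvest the muscle at hour 48. An increase is usual without fasting, but it has not appeared in every laboratory.

You need this clearance block because your darker bands could equally mean that the supplement slows degradation.

Once the response is confirmed, cross supplement or plain water with colchicine or vehicle, keeping everyone fed and basing numbers on the pilot's scatter. Normalize LC3-II to a loading control on shared blots. Subtract mean vehicle signal from mean colchicine signal for each drink, and test the supplement-by-colchicine interaction, just as one would for genotypes.

Should the controls show nothing, resist moving to 0.6 mg/kg, which is potentially lethal. Add parallel arms fasted during the injection period, which would also serve any later question about induced flux. Secure approval, retain water, and monitor closely while establishing the shortest fast that works. Those arms could show that spermidine alters induced flux, but your question about everyday autophagy would remain open.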